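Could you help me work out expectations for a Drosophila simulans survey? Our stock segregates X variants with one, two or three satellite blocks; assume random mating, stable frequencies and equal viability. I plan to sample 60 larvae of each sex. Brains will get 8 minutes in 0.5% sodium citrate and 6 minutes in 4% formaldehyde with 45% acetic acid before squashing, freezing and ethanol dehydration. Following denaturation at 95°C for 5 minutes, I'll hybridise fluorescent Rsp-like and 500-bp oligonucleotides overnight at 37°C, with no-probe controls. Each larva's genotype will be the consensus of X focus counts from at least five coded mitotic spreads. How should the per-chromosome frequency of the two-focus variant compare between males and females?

Let's count chromosomes first. Sixty males give us 60 X chromosomes, and sixty females give us 120. Sons sample their mothers' X chromosomes, while daughters sample both parents equally. With stable frequencies and equal viability, those pools have the same composition.

Could squashing merge or split enough foci to disturb that? If, as a rough illustration, one spread in ten is independently misread, a majority of five is wrong only about 1% of the time. Consistent merging would survive the consensus, but both sexes get the same treatment, and we can score females where their two X chromosomes are distinguishable. Sampling noise is much larger. At a frequency of 0.3, the standard errors are about 6 percentage points in males and 4 in females, or 7 for the difference. Scoring would need a substantial sex-specific bias to compete with that.

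We should expect the same per-chromosome frequency in both sexes, with chance differences of up to roughly 14 points in this example. We divide two-focus males by 60, and divide twice the homozygous females plus the heterozygous females by 120. More females will carry the variant, but its frequency per X will be the same.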